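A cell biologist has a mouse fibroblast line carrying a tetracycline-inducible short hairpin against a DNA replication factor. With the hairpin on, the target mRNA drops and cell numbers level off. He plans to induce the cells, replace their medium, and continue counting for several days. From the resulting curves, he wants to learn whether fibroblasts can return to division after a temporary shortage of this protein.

Consider what generates those curves. Let C be the inducer dose, f the fraction surviving washout, and T the concentration below which silencing stops. Recovery requires fC < T. Full arrest requires C ≥ M, the minimum fully effective dose. Together these give M ≤ C < T/f.

Since f and T are unknown, the safest choice is C = M. At a habitual dose of 500M, even 0.2% carryover would maintain full induction, making a reversible arrest look permanent.

Working near M also demands a consistent inducer. In bloodstream-form Trypanosoma brucei, this favours doxycycline, starting around 300 pg/ml, which permits recovery despite its potency. Tetracycline needs roughly 2 ng/ml and reportedly varies more, though evidence is thin.

Fibroblasts need their own M, possibly much higher. Using tetracycline-free serum, test threefold doxycycline steps until you bracket it, and select the lowest that always matches full induction. Pulse, wash, and track counts and mRNA for at least three days. Then reinduce to detect escape, and compare cloning efficiency at washout with uninduced controls, because a minority can produce all the regrowth.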